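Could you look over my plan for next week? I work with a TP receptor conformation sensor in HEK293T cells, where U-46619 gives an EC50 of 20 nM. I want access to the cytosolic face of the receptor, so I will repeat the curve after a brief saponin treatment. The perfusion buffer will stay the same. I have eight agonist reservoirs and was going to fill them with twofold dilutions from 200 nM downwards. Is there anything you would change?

Raise the top concentration and widen the spacing. Permeabilization often lowers the affinity of prostanoid receptors, so plan for an EC50 of 100 to 200 nM, five to ten times your present value. For membrane fragments, you would allow 10 to 30 times. Your highest dose might give only half the maximum response.

It is natural to expect a sensor without amplification to keep its EC50, but binding itself can change. Nobody knows why, and keeping the same buffer will not protect you. The support for this comes from a single laboratory, with mixed findings from others, so test it in your cells as follows.

1. Find the range on one permeabilized coverslip. Apply 200 nM and then a saturating dose, and call the ratio of the two responses f. For a Hill slope of one, EC50 = 200 nM × (1 − f)/f. A ratio near 0.91 means nothing has moved, whereas 0.50 puts the EC50 at 200 nM and 0.25 puts it at 600 nM.

2. Unless that estimate calls for recentring, fill the reservoirs with 6, 20, 60, 200 and 600 nM, then 2, 6 and 20 µM. Check solubility and match the vehicle. This range works even if no shift occurs.

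3. Measure untreated coverslips on the same day. Make sure both curves level off before scaling either to 100%.

4. Look at the unscaled starting signal and response size. If saponin leaves almost no response, the sensor might already be active, and extra agonist may achieve nothing.

5. End each recording with a washout and fit an exponential. A quicker decay after saponin would point to weaker binding, which you could also examine through Schild plots with a TP antagonist.

Finally, label every EC50 and rate as intact or permeabilized when you report it.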